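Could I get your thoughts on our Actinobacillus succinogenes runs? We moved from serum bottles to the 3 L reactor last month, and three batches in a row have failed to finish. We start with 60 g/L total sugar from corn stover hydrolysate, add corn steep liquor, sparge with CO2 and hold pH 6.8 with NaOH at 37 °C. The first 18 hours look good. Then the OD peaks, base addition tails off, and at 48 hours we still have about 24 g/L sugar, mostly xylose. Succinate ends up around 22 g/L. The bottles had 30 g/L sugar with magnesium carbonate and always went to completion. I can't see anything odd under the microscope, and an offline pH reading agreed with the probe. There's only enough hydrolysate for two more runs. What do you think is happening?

My best bet is inhibition by accumulating sodium and acid salts. You have probably added around 0.5 M NaOH, which this organism tolerates much less well than magnesium carbonate. Xylose remains because glucose goes faster. Doubled hydrolysate inhibitors or exhausted nutrients are less likely.

Before spending a run, set up bottles with pure sugars and magnesium carbonate, with and without NaCl matching your final sodium. Also reinoculate filtered spent broth, if you have any, with and without yeast extract. Recovery only with extract points to nutrients.

Unless it does, run next with about 50 g/L magnesium carbonate replacing NaOH, keeping the CO2. If that stalls too, dilute the last batch to 40 g/L sugar, easing both product and hydrolysate inhibition.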